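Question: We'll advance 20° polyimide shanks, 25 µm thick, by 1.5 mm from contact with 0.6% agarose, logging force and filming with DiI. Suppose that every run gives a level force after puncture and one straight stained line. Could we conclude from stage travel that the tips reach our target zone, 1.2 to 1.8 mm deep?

Best answer: You're inferring progress at the tip from motion at the drive, which fails when material gets pushed along instead of parting. In agarose, blunt or thick tips can form conical cracks, with steeply rising force and penetration well short of travel. Friction can raise force too, and sharp probes behave differently in different labs, so a climbing trace calls for imaging and a withdrawal check.

That shortfall, however, depends on gel being compressed ahead of the tip. Your footage would already establish straight cracks in your own gel, with no rise to explain. Under those conditions penetration nearly equals travel. So yes, report about 1.5 mm, comfortably within your zone.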